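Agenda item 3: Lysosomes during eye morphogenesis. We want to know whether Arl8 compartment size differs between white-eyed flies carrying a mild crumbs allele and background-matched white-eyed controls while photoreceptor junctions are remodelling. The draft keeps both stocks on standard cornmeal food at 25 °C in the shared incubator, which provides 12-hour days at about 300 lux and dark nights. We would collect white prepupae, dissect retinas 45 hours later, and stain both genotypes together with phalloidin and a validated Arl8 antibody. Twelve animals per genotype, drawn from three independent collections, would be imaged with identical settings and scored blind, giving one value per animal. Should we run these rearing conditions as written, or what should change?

The incubator light deserves attention first, because it does more than set the flies' day. White eyes lack screening pigment, and crumbs mutant photoreceptors are vulnerable to light-induced degeneration. In an adult, light also drives rhodopsin into the endolysosomal system, so enlarged Arl8 compartments could reflect light stress instead of a developmental difference.

For that to happen here, though, the cells need a working light response. At 25 °C, 45 hours after the white prepupa is a little under halfway through pupal development. The rhabdomeres are only beginning to form, and the main rhodopsin accumulates considerably later. Some light will pass through the pupal case, but the machinery that makes it harmful is not yet in place, and 300 lux with dark nights is modest. The same timing answers a worry about the food. Cornmeal supplies carotenoids for the rhodopsin chromophore, but removing them would guard against a rhodopsin load these cells do not yet carry.

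Next, the white mutation is more than a marker. It affects the transport of pigment precursors into granules related to lysosomes, so it could shift baseline compartment size. Both stocks are white-eyed and background-matched, however, so the comparison still tells you what the crumbs allele does in that background.

Finally, consider timing and handling. Collecting white prepupae fixes the starting age to within about an hour, removing any difference in larval growth rate. Staining together and imaging identically give both genotypes the same technical distortions, while blind scoring protects the size measurements. One value per animal, across three collections, avoids treating many lysosomes from one retina as independent evidence.

Run the rearing conditions as written. I am confident that the lighting and food are suitable for this comparison, because you will dissect well before the photoreceptors develop the light response that makes crumbs mutants vulnerable.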